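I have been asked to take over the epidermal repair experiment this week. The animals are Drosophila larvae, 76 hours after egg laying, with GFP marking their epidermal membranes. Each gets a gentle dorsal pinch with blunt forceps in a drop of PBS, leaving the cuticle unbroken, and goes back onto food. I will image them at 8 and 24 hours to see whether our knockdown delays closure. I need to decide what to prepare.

I should prepare PBS and pinch as planned. The medium becomes a concern when a needle pierces larvae of this age, because internal pressure regularly pushes gut and fat body out into an aqueous drop. That calls for puncturing under mineral oil and holding them there on ice for ten minutes. My pinches leave the cuticle whole, so the organs have no exit, and oil has no established benefit here. I will keep the pinches consistent, give unpinched controls equal time in PBS, and book the microscope.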